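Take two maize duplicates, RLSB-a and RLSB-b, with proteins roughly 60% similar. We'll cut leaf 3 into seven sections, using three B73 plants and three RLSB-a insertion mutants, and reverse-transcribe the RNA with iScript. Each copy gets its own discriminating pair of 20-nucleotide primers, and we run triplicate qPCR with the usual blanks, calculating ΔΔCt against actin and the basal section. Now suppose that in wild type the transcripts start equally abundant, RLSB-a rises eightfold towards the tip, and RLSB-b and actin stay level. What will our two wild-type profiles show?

The profiles depend on whether each primer pair reports only its own transcript and whether the measurement stays proportional across an eightfold range.

Cross-amplification is the natural concern with duplicates. Proteins only about 60% similar imply substantial nucleotide divergence, roughly five to eight mismatches in a typical 20-base site, and these primers are chosen to discriminate. Both primers would have to extend on the wrong transcript. If the RLSB-b assay detected RLSB-a with relative efficiency f, its apparent tip-to-base ratio would be (1 + 8f)/(1 + f). A spurious 1.5-fold rise would require f of about 8%, whereas even 1% gives only 1.07-fold. With several mismatches in each primer, leakage should be well below that.

Saturation is also unlikely. Primers at a few hundred nanomolar supply roughly 10^12 molecules per reaction, against perhaps thousands of starting templates, and Ct is read before reagents become limiting. During reverse transcription at normal RNA input, these transcripts are a tiny share of the total, so an eightfold rise in one exhausts nothing. The oligo(dT) and random priming in iScript may copy the two with different yields, but a constant yield difference cancels when each is compared with its own basal value.

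Amplification efficiency has only a modest effect. An eightfold rise corresponds to three cycles at perfect doubling, or about 3.2 cycles at 90% efficiency, which would be reported as roughly ninefold. Actin is stipulated to be level, so normalisation adds no trend.

The wild-type profiles should therefore show the real patterns. RLSB-a will climb from 1 at the base to about 8 at the tip, with a ΔΔCt near −3, while RLSB-b will stay near 1, with a ΔΔCt near zero. Both start at 1 by construction, so the plots will not themselves demonstrate equal basal abundance.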